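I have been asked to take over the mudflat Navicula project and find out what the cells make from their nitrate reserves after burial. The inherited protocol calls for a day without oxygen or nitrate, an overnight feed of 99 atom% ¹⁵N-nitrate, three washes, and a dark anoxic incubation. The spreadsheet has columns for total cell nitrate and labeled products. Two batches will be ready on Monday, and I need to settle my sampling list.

I should add three washed time-zero samples per batch and measure how much of their nitrate is actually ¹⁵N. The bottle says 99%, but I have no evidence that one day empties this strain. If half the reserve is left over from growth, the spreadsheet will halve my yields and send me chasing a sink that does not exist.

I will need freeze-thaw extracts, plus some final wash water to correct for carryover. Each extract gets a total nitrate reading and an isotope analysis, which means nitrite removal, cadmium reduction, sulfamic acid, and booking the mass spectrometer. Labeled over total nitrate gives me f.

Then I will change the yield formula to excess ¹⁵N formed / (f × cell nitrate consumed), counting ³⁰N₂ twice and carrying through the scatter in f.

Could f drift? It could if the cells find outside nitrate, so I will test the incubation medium too. I expect products to mirror the falling reserve and total no more than 100% within error. Leakage and assimilation can wait until I have summed corrected ammonium, nitrite, and gas.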